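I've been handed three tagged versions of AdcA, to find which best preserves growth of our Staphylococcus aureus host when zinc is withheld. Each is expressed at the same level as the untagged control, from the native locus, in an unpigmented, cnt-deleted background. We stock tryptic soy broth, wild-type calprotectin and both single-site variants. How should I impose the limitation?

Unequal expression could masquerade as a tag effect, but the levels match. The obvious tool is zinc-only calprotectin, though narrowing a binder's range leaves its other targets free to act on the cells. That can exaggerate reliance on AdcA, probably because unbound manganese or iron impedes zinc uptake through staphylopine and shifts the load onto the direct importer.

For that to happen, there has to be a working metallophore route to lose. My strains all lack cnt, so they already rely on Adc whichever protein I add. There is no load to shift.

I'll go ahead with the zinc-only variant in 38% broth in buffer, with about 2 mM calcium and 1 µM each of added manganese and zinc. Doses will span no inhibition to strong inhibition of the untagged control. After normalising each strain to its protein-free wells, I'll choose the tag whose curve lies closest to that control's.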